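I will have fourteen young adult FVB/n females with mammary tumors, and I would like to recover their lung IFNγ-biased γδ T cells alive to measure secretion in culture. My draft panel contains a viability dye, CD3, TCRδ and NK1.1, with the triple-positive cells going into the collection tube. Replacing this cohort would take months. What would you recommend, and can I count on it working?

Add CD27, because your draft would probably spend the cohort on IL-17-biased cells. The association between NK1.1 and the CD27⁺, IFNγ-biased subset holds in C57BL/6J. In FVB/n lung, the stain favors CD27⁻ cells, notably Vγ6⁺ cells, and you should not expect mammary tumors to correct that.

Rehearse on a small pool, allowing around 5,000 γδ T cells per lung, only a minority of them CD27⁺. Use LG.3A10 in BV510 at 1:200. Following three hours in PMA, ionomycin and brefeldin A, read both surface markers against intracellular IFNγ and IL-17A. Bring C57BL/6J cells, resting cells and fluorescence-minus-one tubes as controls. Compared with the whole γδ population, an acceptable positive gate must be richer in IFNγ producers and poorer in IL-17A producers.

Can you count on the replacement? No. Its purity and recovery have not been established in FVB/n, and Cd27-low cells also contain Ifng transcripts, so you may leave producers behind. It is still the first option to try. Once the rehearsal supports CD27 and rejects NK1.1, sort the remaining lungs for CD27⁺ γδ T cells without gating on NK1.1.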